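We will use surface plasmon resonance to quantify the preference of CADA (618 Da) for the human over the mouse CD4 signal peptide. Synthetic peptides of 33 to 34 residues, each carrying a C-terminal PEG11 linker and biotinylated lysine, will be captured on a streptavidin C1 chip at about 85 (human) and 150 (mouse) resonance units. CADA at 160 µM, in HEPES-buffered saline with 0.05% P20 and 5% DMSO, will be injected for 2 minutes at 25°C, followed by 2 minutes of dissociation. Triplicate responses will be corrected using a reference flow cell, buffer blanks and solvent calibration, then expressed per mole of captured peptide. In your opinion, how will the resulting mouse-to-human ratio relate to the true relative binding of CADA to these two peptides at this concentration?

The unequal capture levels stand out, because the mouse surface carries about 1.8 times as much peptide and would give a correspondingly larger raw signal at equal occupancy. Expressing responses per mole of captured peptide removes that factor. Both peptides have the same tether and are sparsely loaded on a flat chip, so crowding or differences in accessibility are unlikely to distort the comparison much.

The signals will be small. Taking each conjugate as roughly 4.5 kDa, full one-to-one binding would give about 12 resonance units for human and 20 for mouse. These are measurable with the planned reference subtraction, blanks and solvent calibration, which deal with the bulk signal from 5% DMSO. At such low loading, transport limitation should also be minor.

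I would expect the normalised mouse-to-human ratio to approximate the true relative binding under these conditions, with the percentage uncertainty growing if the mouse response is close to baseline. It can be reported as relative binding at 160 µM, which need not equal the ratio of affinities.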